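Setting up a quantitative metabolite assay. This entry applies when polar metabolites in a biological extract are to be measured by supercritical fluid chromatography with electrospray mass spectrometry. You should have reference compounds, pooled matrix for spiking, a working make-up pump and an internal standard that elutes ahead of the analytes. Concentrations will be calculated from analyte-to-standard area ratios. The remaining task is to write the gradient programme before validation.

The usual approach is to begin near 2% modifier to hold the standard on the column. Its flaw is that the standard then reaches the source in CO2-rich mobile phase, which can make the spray pulse even with make-up solvent. Retention looks stable, but the area varies, and that variation enters every ratio. Let the first analyte determine the start.

1. Scout up to 50% modifier to locate the analytes. Try a hybrid-silica diol column at 40 °C with 20 mM ammonium formate in methanol. This tends to give narrow peaks, although some organic acids and amino acids may be missed.
2. Work out the modifier percentage at which the first analyte elutes. Allow for the gradient delay, because the column lags behind the pump programme.
3. Set the start a few points below that level, such as 10% for an analyte needing 14%. This is the decisive step, since it spares the standard the most CO2-rich conditions. It also shortens the gradient.
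4. Inject about six replicates of spiked matrix at this start and at a lower one. Compare the relative standard deviations of the standard's raw area, the analyte areas and the ratios, because retention times cannot reveal the fault. Scatter limited to early peaks suggests pulsing, especially if their UV areas are steady.
5. Confirm that early analytes are resolved and that the standard clears the solvent front, since extra modifier reduces retention. If the standard sits in the front, or ratios are noisier than raw analyte areas, choose one that elutes among the analytes. Use an isotope-labelled form if the compound occurs in your samples.

Support for raising the start is preliminary, and some columns and interfaces may not show the problem, so do not skip step 4. This procedure does not apply to UV-only detection or to analytes that need low modifier levels to separate.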